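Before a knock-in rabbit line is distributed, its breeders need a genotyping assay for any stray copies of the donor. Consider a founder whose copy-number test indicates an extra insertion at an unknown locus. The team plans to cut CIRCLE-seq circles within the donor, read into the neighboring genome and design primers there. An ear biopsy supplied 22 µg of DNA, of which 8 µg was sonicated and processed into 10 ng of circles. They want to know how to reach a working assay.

The share of genomic DNA that ends up as circles can vary greatly with the way it is broken. Extrapolating from the sonicated sample implies 200 µg for each 250 ng reaction, which would rule out a biopsy. Enzymatic fragmentation may bring that down to around 4 µg. Because experience with this substitution is limited, its benefit should be measured locally.

Transfer the remaining DNA into EDTA-free buffer, use a small portion to establish a digestion time giving 300 bp fragments, and prepare circles from 3.5–4 µg. Then calculate:

Required input = 250 ng × number of reactions ÷ (circle mass/input mass).

Count controls among the reactions, and take another biopsy only if the requirement exceeds the supply.

With enough circles available, cleave using guides near each end of the donor, sequence, and map the flanks. Test every candidate by junction PCR, since more than half may fail confirmation. A confirmed junction provides the genotyping assay. An empty search does not clear the founder, because repeats and long homology arms can defeat short reads, and copies lacking the guide sites go undetected.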